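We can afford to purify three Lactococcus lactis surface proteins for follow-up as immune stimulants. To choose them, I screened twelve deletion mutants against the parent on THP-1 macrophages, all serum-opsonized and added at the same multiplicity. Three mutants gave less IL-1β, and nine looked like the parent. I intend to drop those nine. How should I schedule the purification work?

Check the shortlist first. Poor ingestion could explain your three hits, while extra ingestion could disguise weak inducers among the nine. Measure every strain's uptake and IL-1β with and without opsonization, which can itself dampen release. Allow 30 minutes of uptake, kill external bacteria with antibiotic for an hour, wash, lyse, and plate. Then adjust the inocula and rank mutants against the parent at matched intracellular loads. Do not simply divide cytokine by colony counts, because release may not depend on uptake. Purify the proteins whose deletion lowers release in that comparison.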